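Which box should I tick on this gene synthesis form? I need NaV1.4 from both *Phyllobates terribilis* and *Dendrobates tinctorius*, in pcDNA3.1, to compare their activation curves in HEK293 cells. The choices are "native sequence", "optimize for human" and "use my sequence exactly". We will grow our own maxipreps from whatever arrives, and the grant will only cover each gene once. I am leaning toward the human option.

Tick "use my sequence exactly", and submit genes you have recoded for maximum divergence. In pcDNA3.1, both native genes recombine in *E. coli*, and so do commercially human-optimized versions. Making the DNA as different as possible from the original gives stable plasmids and functional channels for both species.

Start with sequence read directly from cDNA PCR products, since a bacterial clone may already be corrupted. At each position, favor a synonymous codon that changes the most bases. No particular algorithm or threshold is established. Avoiding repeats, promoter-like motifs, extreme GC content and runs of rare codons is reasonable, though those precautions are untested. Translate the finished designs to confirm that neither protein has changed.

On delivery, grow about ten clones of each, both normally and in a strain for unstable DNA at 30 °C, with a stable backbone-matched control. Regrow to maxiprep scale, digest, and sequence the intact-looking ones completely.

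Expect modest currents, and compare them with mock-transfected cells. Before paying, get the supplier to confirm that automatic optimization is off, then place the order.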